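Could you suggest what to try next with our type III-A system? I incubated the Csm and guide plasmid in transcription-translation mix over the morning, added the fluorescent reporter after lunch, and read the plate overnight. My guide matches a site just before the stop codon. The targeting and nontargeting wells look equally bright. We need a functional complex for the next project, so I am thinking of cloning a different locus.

Your reporter went in hours after the Csm plasmid. That delay helps Cascade, but it can make working Csm look inactive, so keep your locus for now.

First, repeat with every plasmid added at time zero, including in the nontargeting control, and read immediately. Also include several guides complementary to early parts of the transcript, because an active complex may show nothing at a site as late as yours. Compare background-subtracted endpoints with the control. Both recommendations rest on limited evidence, so once a guide works, check both schedules, each against its own nontargeting reaction.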